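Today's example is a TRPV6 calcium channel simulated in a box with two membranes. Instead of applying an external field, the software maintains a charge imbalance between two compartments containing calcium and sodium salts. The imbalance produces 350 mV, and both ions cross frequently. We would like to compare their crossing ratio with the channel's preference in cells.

Before comparing, reduce that imbalance until the potential profile shows about 100 mV or less, and count again using longer runs. The pore feels voltage however you generate it. Selectivity depends on bound calcium obstructing sodium, and strong driving can undermine it. In a simulated calcium pore, doubling 100 mV can turn a preference of tens into almost none. The threshold for your channel is uncertain, so check sodium conductance with and without calcium at each voltage. Report the ratios separately, and compare models only at matched voltage.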